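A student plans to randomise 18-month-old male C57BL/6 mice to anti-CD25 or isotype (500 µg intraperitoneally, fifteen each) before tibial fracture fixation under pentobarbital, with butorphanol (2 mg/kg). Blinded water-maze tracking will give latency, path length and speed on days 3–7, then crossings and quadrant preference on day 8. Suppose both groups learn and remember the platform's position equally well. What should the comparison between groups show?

The main thing to consider is whether anything changes swimming in one group independently of memory. Anti-CD25 depletes regulatory T cells, which also influence inflammation, pain and bone repair, so treated mice might swim more slowly on the injured leg. A 20% slowing would lengthen latency by 25% over the same route. However, on days 3–8 both groups depend mainly on the fixation for stability, well before bony union, and water unloads the limb. A gap that large seems unlikely, and your speed measurement would reveal it.

Pentobarbital and butorphanol can sedate and chill old mice, but they act for hours and should have worn off by day 3. Both groups also share those drugs, the antibody load, wound wetting and cooling in the pool, so these should affect overall performance without separating the groups.

If learning and memory are equal, you should see latency and path length falling similarly over days 3–7, followed by comparable crossings and target quadrant preference on day 8. Speed will probably be similar too. Should latency differ alongside speed while path length and quadrant preference match, read that as a difference in swimming ability.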